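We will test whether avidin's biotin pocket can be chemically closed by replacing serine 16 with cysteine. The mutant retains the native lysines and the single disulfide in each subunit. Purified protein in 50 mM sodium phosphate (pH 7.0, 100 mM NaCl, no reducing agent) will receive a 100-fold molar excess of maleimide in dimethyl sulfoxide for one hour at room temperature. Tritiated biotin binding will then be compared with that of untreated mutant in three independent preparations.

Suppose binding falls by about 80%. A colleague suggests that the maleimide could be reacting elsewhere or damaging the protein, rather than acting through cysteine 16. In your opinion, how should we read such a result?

Let's imagine we credit cysteine 16 and turn out to be wrong. Our untreated mutant would have looked fine, but it never met maleimide or solvent, so the hidden failure would lie in that hour of treatment. What could happen there that removes four fifths of the binding?

We could be modifying lysines or the amino terminus. At pH 7.0, however, these amines are largely protonated, and maleimide reacts with thiols roughly a thousand times faster. A 100-fold excess may give some amine adducts, but to explain our result they would have to disable most pockets. Avidin generally tolerates modest lysine labelling well, so that is unlikely. The native cysteines are paired in a disulfide, and we have added no reducing agent to free them.

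Could the dimethyl sulfoxide be damaging the protein? We would need most of an exceptionally stable protein to lose function within an hour at room temperature. The few percent of solvent typical of such an addition should do very little, and the untreated mutant already accounts for any weakness caused by the substitution itself.

Now we compare the intended route. Serine 16 hydrogen-bonds to biotin's ureido oxygen, deep in a tightly fitting pocket. A cysteine there supplies the only free thiol, and attaching a maleimide ring would both remove that contact and occupy space biotin needs. A large loss is just what we would predict.

So we should read the 80% fall as good evidence that maleimide closes the pocket by modifying cysteine 16. The remaining binding probably reflects unreacted or oxidised thiols, or weak binding at modified sites. To answer our colleague directly, we can treat wild-type avidin identically and include a solvent-only mutant sample, expecting both to retain nearly all their binding.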